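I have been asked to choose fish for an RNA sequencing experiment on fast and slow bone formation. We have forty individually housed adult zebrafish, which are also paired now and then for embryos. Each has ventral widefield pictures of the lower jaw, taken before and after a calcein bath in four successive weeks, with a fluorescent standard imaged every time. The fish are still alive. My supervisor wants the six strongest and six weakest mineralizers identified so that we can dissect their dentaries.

Most people would draw around each jaw, average its brightness and sort the list. But that outline includes skin, and adult jaw skin has a disc and a row of breeding tubercles on each side. Calcein enters their dead, keratinized caps. Shedding, especially after spawning, removes the signal within a day, and staining takes 7–14 days to return. My "slow" fish might just be recent breeders, and we would sequence the wrong animals. Subtracting the prestain picture cannot help, because the caps take up dye in the same bath as the bone.

So I need to exclude the tubercles before ranking anything.

First, I will align each fish's pictures and mark every place where a tubercle appears in any week, in females too. I will supplement that map by examining the anesthetized fish ventrally and laterally, in reflected light and fluorescence, to catch unstained cones.

Next, I will widen the marked areas to where their glow fades and remove them from every session, even when they look dark. My bone region will follow anatomical landmarks, and both it and the background region must lie outside this mask.

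If too little bone remains, I need new confocal stacks, with fixed settings, a pinhole near one Airy unit and a reflection channel to find the surface. I would identify the hollow cones in orthogonal views and mask the epidermis in each stack before projecting.

Then I will calculate F = (mean bone − mean background) / mean fluorescent standard, take poststain F minus prestain F, and rank on average uptake.

Finally, I will compare those values with pairing dates and separately measured tubercle brightness. Shared dips, one-sided drops or rebounds over a fortnight mean revisiting the mask. I do not know how much the caps contribute, and this correction rests on anatomy, so I will compare masked and unmasked rankings and check cryosections and bone histology in spare fish before we commit.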